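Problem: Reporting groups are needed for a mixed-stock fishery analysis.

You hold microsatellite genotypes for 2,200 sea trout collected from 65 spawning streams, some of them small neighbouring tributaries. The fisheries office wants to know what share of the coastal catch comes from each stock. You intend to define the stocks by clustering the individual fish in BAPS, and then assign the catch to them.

A quick run may merge small stocks with their neighbours and misallocate their catch. The maximum K also restricts the starting partition, so even agreeing replicates can overlook subtle groups.

First cluster whole streams and record the best log marginal likelihood. Using identical fish, loci and model, cluster individuals at maxima such as 100, 300, 500 and 800. The stream solution is also a partition of fish, so any lower score reveals a failed search. Continue until the score reaches or passes that benchmark and stops rising, then define stocks from the best partition.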